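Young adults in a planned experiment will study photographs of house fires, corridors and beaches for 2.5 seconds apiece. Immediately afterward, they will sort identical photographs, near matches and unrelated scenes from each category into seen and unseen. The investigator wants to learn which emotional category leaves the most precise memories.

Let a be the probability of recalling the original and noticing a change, and f the probability of never retrieving it. Ignoring guesses, near matches are rejected at the rate a + f. Corridors could thus have the lowest a yet the highest total.

Two unknowns require separate observations, so offer "old," "similar" and "new." Noticed changes can now go to "similar," while retrieval failures go to "new." Correcting for each category's baseline use of the middle answer gives P(similar | near match) − P(similar | unrelated scene). Compare this quantity across categories within participants.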